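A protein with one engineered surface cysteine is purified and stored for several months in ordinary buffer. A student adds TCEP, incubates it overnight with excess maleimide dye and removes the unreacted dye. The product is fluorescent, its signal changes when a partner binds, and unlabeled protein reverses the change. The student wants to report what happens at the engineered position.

Do these observations locate the dye?

They do not. The cysteine may have remained in a disulfide dimer while lysines slowly took up dye, leaving binding intact.

What should precede labeling?

Confirm monomer on a nonreducing gel. Some dimers resist TCEP, though how commonly is unknown, so start with 10 mM DTT for 30 minutes at room temperature. Desalt thoroughly, then immediately label with fivefold dye for two hours near pH 7.4.

What establishes the site?

Tryptic peptide mapping by tandem mass spectrometry must show dye on cysteine alone, with lysines and the amino terminus also searched.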